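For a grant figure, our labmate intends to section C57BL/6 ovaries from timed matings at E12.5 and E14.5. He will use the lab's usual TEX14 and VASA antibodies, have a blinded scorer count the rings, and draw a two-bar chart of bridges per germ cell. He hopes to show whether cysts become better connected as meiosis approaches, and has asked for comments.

Blinding will not address the main weakness, which is the single ring marker. TEX14 misses about half the RacGAP rings at E12.5 but only about a tenth at E14.5. His second bar will be taller even though RacGAP rings per germ cell do not increase. Whether the missed rings are newly formed bridges or passing midbodies is unknown, so neither marker alone answers his question. He should add RacGAP, chart both counts per germ cell at each age, state the fraction carrying TEX14, and caption the figure as ring counts rather than connectivity.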